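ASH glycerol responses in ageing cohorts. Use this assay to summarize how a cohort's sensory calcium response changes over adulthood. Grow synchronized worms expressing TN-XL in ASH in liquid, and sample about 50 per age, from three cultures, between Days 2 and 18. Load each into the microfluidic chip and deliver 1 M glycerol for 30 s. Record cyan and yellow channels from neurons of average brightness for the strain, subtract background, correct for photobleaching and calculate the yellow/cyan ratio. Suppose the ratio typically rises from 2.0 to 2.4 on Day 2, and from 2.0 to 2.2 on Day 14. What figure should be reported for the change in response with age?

Let's start with what counts as the response, which is the rise above the resting ratio. On Day 2 we have 0.4 divided by 2.0, or 20%. On Day 14 we have 0.2 divided by 2.0, or 10%. Comparing the raw peaks would give about 8%, but most of each peak is just baseline.

Could a change in sensor expression with age produce this? The amount of TN-XL scales both channels together, so it largely cancels in the ratio. To halve the response, we would need old neurons so dim that residual background rivalled their signal, or so loaded that the sensor heavily buffered calcium. We are recording neurons of average brightness and subtracting background, which makes both unlikely. Substantial background contamination would also tend to shift the resting ratio, yet that stays at 2.0.

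So we report that the peak glycerol response, expressed as ΔR/R₀, fell from 20% on Day 2 to 10% on Day 14, a decline of about 50%, or 10 percentage points. We describe this as a halving of the TN-XL response, since the ratio need not be linear in calcium concentration.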